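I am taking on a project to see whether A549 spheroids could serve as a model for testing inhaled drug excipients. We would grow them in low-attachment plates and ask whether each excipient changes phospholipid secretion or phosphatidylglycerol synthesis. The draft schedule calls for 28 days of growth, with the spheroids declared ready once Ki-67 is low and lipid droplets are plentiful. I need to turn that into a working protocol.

Those readiness criteria won't tell me whether the cells secrete. Flat, unpassaged A549 cultures in low-glucose DMEM also lose proliferation markers and accumulate lipid with age. Yet their secretion per unit protein is past its best after about day 7, their phosphatidylglycerol synthesis all but ends by day 25, and many of the cells are dying. I can't assume that spheroids keep the same calendar, but day 7 is the sensible place to begin.

If the project needs four-week spheroids, I have to qualify that age first.

First, I'll set up one batch for collection on days 4, 7, 10 and 28. A further day 28 group will get fresh medium daily with supplementary glucose. Starvation is only a candidate explanation for what monolayers do, but this group will show whether richer feeding helps here.

Second, I'll give every group serum-free medium for its last 48 hours. I'll clear that medium of cells, extract it and assay lipid phosphate, dividing by milligrams of spheroid protein. I may have to pool wells to get enough material.

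Third, I'll gently dissociate unlabelled spheroids of each age and stain them with annexin V and propidium iodide. Plenty of lipid alongside plenty of death won't count as success, since it could be membrane debris.

Fourth, I'll give a matching series 0.5 µCi/mL carbon-14 acetate over the same 48 hours, isolate phosphatidylglycerol and count it relative to protein. A steady phosphate total could hide the loss of this one lipid.

Finally, I'll compare each day 28 group with the early harvests. I'll accept four weeks only with a feeding schedule that sustains output, synthesis and viability. Until then, the excipient protocol will say to label on day 5 and harvest on day 7.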